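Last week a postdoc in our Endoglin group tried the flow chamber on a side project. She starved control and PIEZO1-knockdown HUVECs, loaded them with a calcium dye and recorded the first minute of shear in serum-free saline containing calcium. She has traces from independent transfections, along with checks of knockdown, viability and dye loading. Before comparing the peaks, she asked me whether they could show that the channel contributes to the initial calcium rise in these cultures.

The protein under test is a channel opened by membrane tension, and that decided my review. PIEZO1 does not have to collect a ligand from serum in order to open, and the calcium it admits was present in her buffer.

I would have objected to the same design for asking whether vessels need Endoglin to activate SMAD1/5. That response depends on BMP9 and BMP10 from serum, and withdrawing them exaggerates the importance of a co-receptor that captures them. Such work calls for unstarved cells in 20% serum, examined at both 30 minutes and 24 hours. Her experiment creates no equivalent shortage for the channel, and her question concerns only the onset of flow.

I told her to proceed with the ordinary analysis. She should subtract background, divide each rise in fluorescence by its pre-flow baseline and compare peak values, treating each independent transfection as one replicate. A consistently smaller peak after knockdown would support a contribution from PIEZO1 to the initial rise. She has no need to repeat the work in rich medium.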